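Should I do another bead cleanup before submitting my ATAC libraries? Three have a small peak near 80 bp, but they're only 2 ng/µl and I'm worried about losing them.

I wouldn't clean them individually. A small peak near 80 bp is usually leftover primer or primer dimer, which generally won't cluster. Adapter dimers that consume reads run nearer 120 to 150 bp, and real ATAC fragments start around 170 to 180 bp. Your concentration is probably fine too, as 2 ng/µl is about 7.5 nM at a 400 bp average.

Send the facility the traces and decide by the size of the peak:

- If it is only a few percent of the total signal, submit as is and pool using qPCR values.
- If it is larger, or the facility is concerned about free primers causing index hopping, pool first and clean once. The greater DNA mass makes recovery more reliable.
- If they require clean individual tubes, bring each to 50 µl and add 60 µl of beads (1.2x). Wash twice with fresh 80% ethanol, dry only until the shine goes, and elute in 12 to 15 µl of 10 mM Tris. Expect roughly 70 to 90% recovery.

Avoid going below 1.0x, which starts to cost you nucleosome-free fragments, and keep the supernatant until you have checked the yield. Should a cleaned library end up below the submission minimum, two or three PCR cycles with P5/P7 primers and another cleanup will usually rescue it.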